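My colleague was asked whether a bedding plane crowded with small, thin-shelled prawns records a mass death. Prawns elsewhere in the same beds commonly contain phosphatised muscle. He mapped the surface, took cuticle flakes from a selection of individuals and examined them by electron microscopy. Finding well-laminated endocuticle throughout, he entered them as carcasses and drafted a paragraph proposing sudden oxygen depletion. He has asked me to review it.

This draft could turn an accumulation of cast skins into a mass death. Its carcass count rests on a lobster criterion, but prawn moults can keep their lamination, fine inner layers included. The evidence is too limited to supply an error rate, and softening the label to "probable carcass" would still be unjustified. For now, these entries are indeterminate.

He should return to the whole animals. After confirming that comparable prawns at this level routinely preserve muscle, he should search each body in visible and 365 nm ultraviolet light. Cuticle glows too, so apparently empty bodies need emission spectra from several spots, compared with known muscle and cuticle from these beds.

Specimens containing muscle are carcasses. Well-exposed specimens verified to lack it are moults, most securely when the carapace is gone while sternum, limbs and pleon remain joined. That pattern counts only with evidence of calm water and rapid covering. Everything else stays unassigned.

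He should then redraw the map with confirmed carcasses and see whether any mass death remains to be explained.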